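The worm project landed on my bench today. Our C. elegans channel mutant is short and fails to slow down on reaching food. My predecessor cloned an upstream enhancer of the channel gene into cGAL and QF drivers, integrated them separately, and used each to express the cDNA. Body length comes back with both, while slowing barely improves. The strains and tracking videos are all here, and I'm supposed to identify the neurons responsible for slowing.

It's tempting to start hunting for neurons the enhancer misses. But every rescued worm received extra enhancer DNA along with the channel. If that DNA impairs slowing, I could have restored the channel in precisely the right cells and still see failure, with either activator.

So my first and most important experiment needs no cDNA. I'll put each driver into worms with an intact channel gene, keeping the same integrant and zygosity so that copy number matches the rescue. I'll track them beside driverless worms of the same background. Length and slowing get separate scores, since a worm of normal size can still behave abnormally.

Next I'll compare the two drivers. If both impair slowing despite different activators and integration sites, their common fragment is my suspect. Another enhancer in the same vector, at a matched site if I can arrange it, would help rule out the backbone.

Then I'll plot rescued mutants against driver-only worms as well as wild type. If the driver-only worms slow poorly, the weak rescue says nothing dependable about location.

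In that event I need a sparse driver from an unrelated gene. I'll verify its overlap with the candidate neurons using an endogenous channel reporter and make sure it is harmless alone. With the same effectors, and the old fragment crossed out completely, I'll run rescue and knockdown. Full recovery plus a knockdown that mimics the mutant would support action in the new driver's cells. I'll check which of those express the channel before crediting the overlap.

Any intersection or subtraction strain containing an interfering fragment would be good only for anatomy and unaffected traits.

This interference is known from just one fragment and behavior in flies, with no tested mechanism, so my controls must decide. If they're normal, I'll turn to coverage, timing, dose, isoform and background.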